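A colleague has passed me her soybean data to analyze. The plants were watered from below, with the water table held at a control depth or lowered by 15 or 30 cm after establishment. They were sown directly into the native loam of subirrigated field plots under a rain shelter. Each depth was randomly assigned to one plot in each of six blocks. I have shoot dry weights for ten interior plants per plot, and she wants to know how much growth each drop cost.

Soybean, watering from below and a shoot-only harvest make me stop to think about the controls. When this crop grows in PVC pipes of wick-watered sand and calcined clay, leaving out polyethylene sleeves can stunt it and keep its roots shallow. Certain clay products can also injure plants despite wicking well. For such columns, I would ask about liners and whether the clay had supported plants to maturity.

These plants, however, rooted directly in field loam. They had no pipe wall around them and no calcined clay beneath them, so neither concern applies, and the ordinary analysis is right.

I will average the ten plants in each plot, since the plot is what received the treatment. That leaves eighteen values, to which I will fit block and water table depth. After checking the residuals, I will estimate each lowered treatment's difference from the control, with a confidence interval. She will also get the percentage loss, calculated as 100 × (1 − treatment mean / control mean).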